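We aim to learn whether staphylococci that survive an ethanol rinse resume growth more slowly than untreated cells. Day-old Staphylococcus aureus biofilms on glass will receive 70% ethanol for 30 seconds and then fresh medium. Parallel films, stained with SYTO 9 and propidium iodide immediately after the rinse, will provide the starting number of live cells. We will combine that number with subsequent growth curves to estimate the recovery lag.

Starting numbers of this kind are produced by counting every green cell as a survivor. Ethanol-treated S. aureus biofilms, though, can contain many hollow green rings that pass for filled cells at widefield resolution. These are probably damaged. Including them would exaggerate the founding population, and the time a smaller population needs to catch up would be misread as lag.

**Validation.** Since the picture differs from one laboratory to another, untreated, rinsed and ethanol-killed films will first undergo structured illumination imaging, with matched films plated. A rise in rings accompanying a loss of colonies will be read as evidence of damage. Abundant rings in healthy films will require SYTO 9 titration before any scoring.

**Classification.** Films will receive approximately 5 µM SYTO 9 and 30 µM propidium iodide (PI). Using separate channels, we will assign PI-free green interiors to I, red interiors with any rim color to R, and empty rings to H. To characterize rings, we may image the same cells after successive additions of DAPI, PI and SYTO 9, where hollow cells emerge only with the third dye. FM 1-43 followed by SYTO 9 on a spare film will help locate their rims.

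**Calculation.** If rings track killing, our first-choice correction will be an intact fraction of I/(I+R+H). Including damaged rings among survivors raises this by a factor of 1+H/I. Assuming exponential regrowth, that adds log₂(1+H/I) doubling times to the apparent lag, or one full doubling time when H equals I.

**Unresolved images.** Widefield-only counts will be checked against plates, as extracellular nucleic acids can coat intact cells in red. Unless they understate survival, green counts will serve as provisional maximum survival and red counts as minimum damage.

**Decision.** Lag will be fitted from colony-based starting numbers, and we will conclude that recovery is delayed only if the delay remains in that fit.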